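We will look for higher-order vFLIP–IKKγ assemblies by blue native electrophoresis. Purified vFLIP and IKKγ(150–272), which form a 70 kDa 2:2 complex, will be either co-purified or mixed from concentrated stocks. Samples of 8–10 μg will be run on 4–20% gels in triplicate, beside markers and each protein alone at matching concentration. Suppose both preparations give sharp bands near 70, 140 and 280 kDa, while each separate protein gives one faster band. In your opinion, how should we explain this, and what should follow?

The main alternative to consider is nonspecific aggregation, since proteins become concentrated as they enter a native gel. That usually produces smears or material stuck in the well, whereas these bands are sharp and fall at multiples of the known complex. Neither protein forms them alone at matching concentration, so they require both partners. Co-purified and freshly mixed samples also agree, which argues against damage from one preparation route. Aggregation is therefore a poor explanation for this pattern.

The bands fit one, two and four copies of the 70 kDa unit, corresponding to 2:2, 4:4 and 8:8 complexes. Blue native masses are approximate, so the natural next step is to measure them in solution by SEC-MALS across a range of concentrations. Mutating candidate contacts between units would then locate the assembly surface, with a successful mutant retaining the 70 kDa band while losing the upper two.

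I would interpret the result as good evidence that the vFLIP–IKKγ complex self-associates into discrete higher-order assemblies in vitro, most likely dimers and tetramers of the 2:2 unit.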